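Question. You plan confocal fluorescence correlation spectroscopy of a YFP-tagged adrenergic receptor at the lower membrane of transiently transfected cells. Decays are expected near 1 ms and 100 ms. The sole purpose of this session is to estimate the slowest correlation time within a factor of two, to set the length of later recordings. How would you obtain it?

Model answer. The focus includes cell interior as well as membrane, and unresolved neighbours tend to be counted together. Phage stuck outside a cell, for instance, get scored as having entered it. Here, internal receptor may produce the millisecond decay, and calling that blinking would exaggerate the surface count and dark fraction.

However, that mistake matters only when the answer depends on what produces the fast decay. Recording length depends on the slow one, which lies a hundredfold later under either interpretation.

Use the ordinary fit of 2D diffusion with blinking, read off the slow time, and make the recordings hundreds of times longer.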